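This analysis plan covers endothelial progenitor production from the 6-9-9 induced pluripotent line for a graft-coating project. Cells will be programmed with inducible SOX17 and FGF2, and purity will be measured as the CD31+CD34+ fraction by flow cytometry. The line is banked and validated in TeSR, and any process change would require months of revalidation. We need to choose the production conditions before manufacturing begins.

We will compare maintenance media, which induction tuning alone would miss. H9 cells reach about 90% CD31+CD34+ from E8 and less from TeSR, and 6-9-9 may benefit similarly. Because revalidation is expensive, testing will precede any switch.

One culture will be divided between E8 and TeSR for about three passages. Both arms will be induced at matched density, receive 25 ng/mL FGF2 from day 2, and be stained on days 5 and 8, across three runs. If TeSR performs equally well on our harvest day, we will retain it. Otherwise, we will adopt E8.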